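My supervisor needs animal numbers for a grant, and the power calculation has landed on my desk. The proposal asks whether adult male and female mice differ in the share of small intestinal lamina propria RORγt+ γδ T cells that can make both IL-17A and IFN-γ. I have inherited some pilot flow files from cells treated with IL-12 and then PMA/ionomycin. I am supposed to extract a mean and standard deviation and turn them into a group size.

My group size will only be as sound as that pilot. IL-12 undercounts precisely the double producers we care about, and dropping priming would leave hardly any IFN-γ. Either way, I'd be feeding the calculation a misleading mean and spread.

I need a new pilot with 3 hours of IL-23 at 40 ng/mL, followed by 3.5 hours with PMA, ionomycin and monensin added. Since the difference between the cytokines isn't firmly established, I'll split each preparation to check it. Then I'll base the animal numbers on the background-subtracted double-producer frequencies from IL-23.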